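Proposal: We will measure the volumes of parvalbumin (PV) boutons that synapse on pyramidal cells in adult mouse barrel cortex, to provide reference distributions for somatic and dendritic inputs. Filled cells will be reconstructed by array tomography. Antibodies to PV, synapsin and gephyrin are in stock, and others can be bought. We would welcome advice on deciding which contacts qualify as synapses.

Review: Whatever admits an object to your sample also shapes the distribution you report. A criterion drawn from prominent examples tends to shed the slight ones, leaving survivors that confirm the stereotype. Drug designers meet this when they score protein pockets by how many simulated probes gather there. A cutoff from soluble proteins rejects real pockets in membrane receptors, probably in part because other sites draw probes away.

Your stock of gephyrin antibody invites a similar mistake. PV boutons without detectable gephyrin have about half the volume of the rest, and account for a fifth to a third of somatic synapses but only a tenth of dendritic ones. Requiring it would inflate your mean volumes, probably most on the soma.

Please buy an antibody to GABA-A receptor α1. Admit synapsin-positive PV boutons that appose a receptor punctum on the filled cell, and note gephyrin only afterwards. Because α1 may miss synapses too, check a subset by electron microscopy, recording the fraction missed and their bouton sizes in each compartment.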